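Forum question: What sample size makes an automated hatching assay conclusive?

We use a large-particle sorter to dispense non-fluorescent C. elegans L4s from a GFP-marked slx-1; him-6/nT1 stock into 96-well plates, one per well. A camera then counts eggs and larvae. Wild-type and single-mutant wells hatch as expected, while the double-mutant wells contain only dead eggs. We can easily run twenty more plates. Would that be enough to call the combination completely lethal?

Best answer: Every well is founded by a daughter of an nT1 carrier. The sorter excludes animals carrying the balancer, but they all share that parentage, and it can affect their progeny's apparent viability. More plates would only measure the same bias more precisely. For slx-1; him-6, expect nothing to hatch by the nT1 route and roughly 15–20% by the hT2 route.

Build slx-1/hT2; him-6 from well-outcrossed mutations, using GFP-marked hT2. Sort non-green L4s whose mothers were green, and divide larvae by eggs laid. Use only these first-generation homozygotes, since later generations fluctuate. Compare that fraction with the product of the single-mutant viabilities, about 36%. Separately, try growing the double homozygotes without a balancer for several generations and genotype the survivors. A continuing line contradicts complete lethality. Repeat with a second allele to make a background suppressor less likely.

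The mechanism is unknown, and background differences are not fully excluded, so run both stocks together and report both. Meanwhile, say only that no eggs hatched from nT1-derived homozygotes and that the balancer may contribute.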